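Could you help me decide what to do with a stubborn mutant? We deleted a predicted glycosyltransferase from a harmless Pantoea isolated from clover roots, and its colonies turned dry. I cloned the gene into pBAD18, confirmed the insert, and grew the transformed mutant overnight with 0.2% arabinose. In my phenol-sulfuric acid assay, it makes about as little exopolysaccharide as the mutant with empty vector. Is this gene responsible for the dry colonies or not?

The usual test is to induce fully and look for rescue, but too much glycosyltransferase can cause the same defect as none. Leakage from pBAD18 may already supply enough, so your most informative culture could be the one without arabinose.

Put the construct and the empty vector separately into both mutant and wild type. Grow starters without arabinose, then split all four into glucose-free medium with zero or 0.2% arabinose, preferably with intermediate doses too. Glucose would suppress the leak. Follow growth, harvest at a comparable phase, and divide polysaccharide by cell density.

At each dose, calculate percent rescue as 100 × (C − M)/(W − M), where C is the mutant with the gene, and M and W are the empty-vector mutant and wild type.

Read zero arabinose first. Reproducible rescue there is complementation, even if induction abolishes it. If the induced construct lowers wild-type production or growth relative to empty vector, failure at that dose is uninformative. If the wild type is unharmed and rescue is incomplete, induce more. Should every dose fail, try a single copy under the native promoter before rejecting the gene.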